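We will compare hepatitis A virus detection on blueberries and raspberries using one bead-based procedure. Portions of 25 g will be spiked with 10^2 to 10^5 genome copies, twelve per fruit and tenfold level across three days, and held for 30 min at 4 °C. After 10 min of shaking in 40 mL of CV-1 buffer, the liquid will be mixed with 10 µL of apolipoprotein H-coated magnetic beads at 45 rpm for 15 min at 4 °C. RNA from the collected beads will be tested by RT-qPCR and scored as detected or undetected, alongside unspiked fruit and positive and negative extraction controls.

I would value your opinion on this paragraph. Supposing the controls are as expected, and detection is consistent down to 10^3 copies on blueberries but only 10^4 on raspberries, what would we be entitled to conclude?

You could conclude that this procedure detects hepatitis A virus less sensitively on raspberries than on blueberries, with the lowest consistently detected spike being 10^4 and 10^3 genome copies per 25 g, respectively. That is roughly a tenfold difference, at the resolution your dilution series allows.

The comparison is sound because both fruits receive the same spikes, holding time and processing, with twelve portions per level spread over three days. The unspiked fruit and negative extraction controls argue against background virus or contamination, and the positive control shows that extraction and amplification worked.

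One might wonder whether 10 µL of beads mixed for only 15 minutes in 40 mL captures too little virus. Capture may well be incomplete, but consistent detection of 10^3 copies on blueberries, at most about 25 copies per mL of buffer, shows that it works at low concentrations. Raspberries get the same volume and mixing time, so dilution alone cannot explain why they need more virus. Any capture losses are also part of the procedure whose sensitivity you are measuring, so they do not undermine either limit.

The direction of the difference makes sense. Raspberries are soft and have a convoluted surface, and they release more acidic juice, pectin and polyphenols than smooth, firm blueberries. These features can reduce elution, bead binding or amplification, and your result reflects their combined effect without singling out one step.

Report the number of positives out of twelve at each level for each fruit. Because the spikes are tenfold apart, the threshold for consistent detection lies between 10^2 and 10^3 copies for blueberries and between 10^3 and 10^4 for raspberries, so the true ratio need not be exactly ten. The paragraph describes a suitable design for this comparison.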